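Whenever a handicapped population multiplies, members that evade the handicap gain ground. A yeast deletion strain from a library, for example, may survive an overnight drug treatment that kills a freshly made knockout. Repeated growth has probably selected compensating mutations, so the label no longer tells you everything about the cells.

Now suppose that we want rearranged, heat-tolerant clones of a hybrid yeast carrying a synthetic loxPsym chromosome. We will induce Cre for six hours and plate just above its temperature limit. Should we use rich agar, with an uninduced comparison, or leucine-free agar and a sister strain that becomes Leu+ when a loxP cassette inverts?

Again, growth stands between a harmful alteration and our inspection, giving the least affected an advantage. The library cells probably compensated for their alteration, whereas ours may never undergo it, so even a fresh culture offers no protection. We could credit rearrangement for colonies that have none. In haploid baker's yeast on ethanol, most can be unrearranged, although why they need induction to grow is unexplained. In our hybrid, that is a suspicion to test.

Take the second route, because an empty uninduced plate cannot prove rearrangement. Demand heat tolerance and Leu+ growth together, so that colonies carry an inherited record of Cre activity. Then measure the rearranged share by testing random colonies with PCR across loxPsym sites and sequencing several negatives.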